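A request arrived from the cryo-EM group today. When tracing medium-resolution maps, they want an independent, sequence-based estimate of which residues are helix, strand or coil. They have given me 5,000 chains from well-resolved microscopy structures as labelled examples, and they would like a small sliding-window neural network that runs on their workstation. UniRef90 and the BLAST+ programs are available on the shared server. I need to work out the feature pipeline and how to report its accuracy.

Most people would begin with three PSI-BLAST iterations and pass the final matrix through a sigmoid. But deep searching is suited to finding remote homologs, whose local structure can depart from the query's. That probably explains why each later profile tends to be a poorer predictor. Supplying rounds 1 and 2 jointly can be worth a point or two over round 3 for eight-state labels, although my three-state margin may differ. I'll proceed as follows.

1. I'll search with complete sequences, cutting windows only afterwards. The options are `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, with `-out_ascii_pssm` for output. Omitting the last-round flag would leave me without the profile built from the second round's hits.
2. I'll accept thousands of hits, since a short list can fill up with near duplicates. I'll start the inclusion E-value at 0.001, purely by convention.
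3. I'll inspect a few chains to make sure both profiles exist. Where a search converges early, its first profile fills both slots.
4. For every residue, I'll join the two 20-column log-odds blocks to the one-hot code. I must not parse the percentages, which make markedly worse inputs. I'll also leave out the sigmoid, because preserving differences among large scores seems to help slightly.
5. I'll check these choices on validation data, as other groups' findings are mixed and my architecture could behave differently. That means comparing the stack with each single round, including a third-round baseline, and raw with sigmoid values. Several seeds and a bootstrap over chains will show whether small gaps are real. If many chains have few hits, I'll try appending round 3 on a subset.
6. I'll score the chosen model once on test chains with under 25% identity to every training and validation chain. That is the figure the microscopists will get, because a repeatedly consulted validation set can flatter a model by a few points.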